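Someone displaying a mammalian receptor on yeast would naturally assume that keeping its whole extracellular portion is safest. Yet a short hydrophobic stretch beside the membrane can sharply reduce both display and recognition by antibodies that need the correct fold. It probably promotes aggregation, and trimming it helps.

A similar surprise awaits those testing protein binding in yeast. Beta-spectrin lacking its first domain barely binds one of its partners, but binds strongly once the next domain's first helix goes too, probably because a site is uncovered. In both cases, a retained piece conceals what the rest can do.

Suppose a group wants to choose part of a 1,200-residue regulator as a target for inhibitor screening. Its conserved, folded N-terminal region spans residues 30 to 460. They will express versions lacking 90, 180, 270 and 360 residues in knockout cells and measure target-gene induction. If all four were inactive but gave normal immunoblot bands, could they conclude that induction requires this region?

Every construct retains a piece of the region under test. When related constructs share a potentially disruptive piece, their agreement may be one artifact repeated. Here residues 361 to 460 occupy the position of the hydrophobic stretch or the spectrin helix. They might misfold or inhibit the remainder, which a blot would not reveal, and the group could spend its screen on a dispensable region.

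The requirement would therefore remain unresolved, since longer truncations can regain function that shorter ones lose. Unlike the spectrin remedy, the next cut should clear the whole region. Delete through approximately 465, 480 and 495, and test the N-terminal region alone as well. Plot induction, as a percentage of wild type, against endpoint, with a null control. Recovery confirmed in independent isolates would show dispensability in these cells. Failure at all three endpoints, with normal abundance and retained partner binding, would give much better grounds for calling the region required.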